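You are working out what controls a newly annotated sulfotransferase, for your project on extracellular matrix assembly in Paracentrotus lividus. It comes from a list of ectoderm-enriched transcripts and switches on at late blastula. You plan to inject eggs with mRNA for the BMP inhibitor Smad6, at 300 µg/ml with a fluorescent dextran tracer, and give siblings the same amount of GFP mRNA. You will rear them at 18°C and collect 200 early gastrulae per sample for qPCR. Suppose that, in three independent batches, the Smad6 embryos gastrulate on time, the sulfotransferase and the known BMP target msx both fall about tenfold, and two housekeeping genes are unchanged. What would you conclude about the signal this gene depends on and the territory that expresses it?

A tenfold fall in three batches is unlikely to be noise. The GFP siblings control for injection and RNA load, while steady housekeeping genes and punctual gastrulation argue against toxicity or delay. The loss of msx indicates that BMP signalling has dropped, so the tempting reading is a BMP target in dorsal ectoderm.

That reading needs Smad6 to have blocked only BMP. Its reputation for selectivity comes largely from vertebrates, and it is a preference that need not survive overexpression. At a high dose, an inhibitory Smad may also interfere with the Nodal branch, and you are supplying it from the egg onwards.

This matters particularly in the sea urchin. Nodal specifies ventral ectoderm and switches on BMP2/4 there, and the BMP protein then acts on the dorsal side. Blocking Nodal therefore removes both ventral gene expression and dorsal targets such as msx. Your positive control would fall just as far whether Smad6 had inhibited BMP alone or shut down Nodal upstream. Gastrulation does not separate these cases, because the archenteron still invaginates without Nodal.

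The gene's other particulars do not settle it either. Ectoderm enrichment fits both sides, and late blastula onset suits a BMP target or a gene downstream of Nodal. A role in matrix assembly is similarly uninformative about position. A ventral gene could thus produce every result you describe, although unintended Nodal inhibition remains a risk rather than something you have shown.

I would conclude that the gene very probably depends, directly or indirectly, on the Nodal and BMP patterning system, while leaving the particular signal and territory unassigned. Before naming them, measure the Nodal target goosecoid in your existing cDNA, since preserved expression would support BMP dependence and a collapse would mean this experiment cannot distinguish the two. Then locate the sulfotransferase by in situ hybridisation in normal gastrulae. I am confident the present data alone cannot justify calling it dorsal.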